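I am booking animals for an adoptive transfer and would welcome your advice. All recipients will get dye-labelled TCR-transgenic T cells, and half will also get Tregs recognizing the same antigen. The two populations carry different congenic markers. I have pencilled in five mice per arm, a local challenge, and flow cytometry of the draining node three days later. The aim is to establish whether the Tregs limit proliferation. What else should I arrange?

Book enough mice for several consecutive harvests, and take more organs. Divided responders normally move out of the node, and antigen-specific Tregs seem to delay that exit. On day 3 your Treg arm could show more cells and greater dilution even though the overall response is suppressed.

1. Run a responder-only pilot to find the days covering early division, arrival in the spleen and falling node counts. The evidence for retention comes from one infection model, so your timing may differ.
2. Allow three to five mice per arm per day, provisionally on days 3, 4 and 5.
3. Take the draining node, spleen, challenged tissue and a distant node. Use beads to count responders per organ, gating out the Tregs.
4. Overlay dye profiles for each site and day, and include Annexin V and a viability dye.

Draw your conclusion from all the organs together. If divided cells pile up in the node while spleen and tissue lag, suspect retention. If responders stay brighter and are scarcer across sites, with no added apoptosis, you have good support for restrained proliferation.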